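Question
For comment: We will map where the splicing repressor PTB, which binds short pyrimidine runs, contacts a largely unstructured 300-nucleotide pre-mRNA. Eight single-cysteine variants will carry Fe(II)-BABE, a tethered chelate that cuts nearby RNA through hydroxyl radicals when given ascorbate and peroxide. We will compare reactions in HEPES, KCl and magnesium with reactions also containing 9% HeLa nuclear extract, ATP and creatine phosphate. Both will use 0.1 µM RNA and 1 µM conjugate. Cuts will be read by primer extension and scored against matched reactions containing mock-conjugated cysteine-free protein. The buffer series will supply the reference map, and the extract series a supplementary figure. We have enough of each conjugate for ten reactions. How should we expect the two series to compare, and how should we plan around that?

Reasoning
The natural expectation is a clean map in buffer and a faded copy in extract, so I should see whether extract really would suppress cutting. If the stock contains the customary 20% glycerol, the reaction gets about 0.25 M. That limits a hydroxyl radical to roughly two nanoseconds, enough to diffuse a few nanometres. Tethered cutting occurs within one or two, so much of it should survive while stray radicals are removed. Catalase could deplete peroxide, which remains a risk, though a brief reaction limits it. Nuclease cuts should also appear in the matched mock reactions.

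What about occupancy? There are ten PTB molecules per RNA, or one per thirty nucleotides. I know PTB has four RNA-binding domains and binds good targets at nanomolar concentrations. That makes forty domains per exposed transcript, at a concentration high enough to fill mediocre pyrimidine runs too. In buffer, the RNA will probably be coated in many registers. Each variant would then cut a little everywhere, leaving few distinct peaks. The cysteine-free control cannot correct for this, because those cuts really do come from bound conjugate.

Extract at 9% supplies perhaps 0.5 to 1 mg/ml protein, plausibly including a few micromolar of competing RNA-binding proteins, along with some RNA. These should cover weak sites and soak up surplus PTB, while ATP-driven helicases may help it redistribute. Could endogenous PTB displace the conjugate from strong sites too? At a guessed 0.1 µM it would be outnumbered tenfold, so I doubt it.

On balance, I expect extract to give the sharper, more variant-specific map, and buffer to give diffuse or misleading cleavage. I am moderately confident, and would certainly not discard a variant for looking poor in buffer.

I would plan on extract as the main series. Two reactions per conjugate go to an initial side-by-side comparison, and three more to extract replicates. Another two go to buffer with conjugate lowered to 0.1 and 0.3 µM, where sharpening towards the extract pattern would support overloading. The last three stay in reserve, and the buffer series becomes the supporting figure.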